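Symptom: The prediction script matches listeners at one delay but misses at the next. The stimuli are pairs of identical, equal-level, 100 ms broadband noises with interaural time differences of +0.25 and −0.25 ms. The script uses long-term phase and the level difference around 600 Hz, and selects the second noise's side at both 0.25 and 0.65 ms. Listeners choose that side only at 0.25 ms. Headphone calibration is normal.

Likely cause: One band is standing in for the whole spectrum. Interference creates level differences that pull toward the lag when they agree across frequency, but apparently contribute little when they alternate. Averaging phase also conceals timing that favors the lead during envelope rises.

Main fix: For delay D and interaural difference T, plot 2|cos(πf(D+T))| for the lead-side ear against 2|cos(πf(D−T))| across the full bandwidth. At 0.25 ms, the lag-side ear is never weaker, so return "lag." At 0.65 ms, the curves cross repeatedly, so return "lead," despite the notch near 560 Hz.

Timing fix: Filter each ear into gammatone bands from 0.2 to 1.5 kHz. Convert instantaneous Hilbert phase differences to time differences by dividing by 2πf. Weight these by both ears' 1/(1+exp(−z)) multiplied together, where z is envelope slope standardized during the overlap. Pool histograms over bands and about 100 tokens.

Verification: Weighting should shift the histogram leadward for identical noises but leave it unshifted for independent ones. This is a plausible model only, so pilot delays near the reversal.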